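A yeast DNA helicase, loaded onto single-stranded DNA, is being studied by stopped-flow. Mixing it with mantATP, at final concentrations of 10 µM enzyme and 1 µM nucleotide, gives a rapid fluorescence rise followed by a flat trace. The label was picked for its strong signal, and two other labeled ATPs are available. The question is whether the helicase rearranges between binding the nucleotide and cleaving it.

Such a trace arises because bound nucleotide is brighter than free nucleotide. Fast binding lifts the signal to fT × ΔFT, the fraction of triphosphate bound times its enhancement. After turnover, the signal is fD × ΔFD, the same product for the diphosphate. Any slow phase connects these levels:

Slow amplitude ≈ fD × ΔFD − fT × ΔFT.

If cleavage and release quickly follow a rearrangement, the dimming from release shares that rearrangement's observed rate. Suppose ΔFD is 1.25 times ΔFT and fT is near one. Retaining 80% of the product then gives zero amplitude, so a flat trace can conceal a real step.

With enzyme in excess, fD ≈ [E]/([E] + Kd). It follows that you need an analog whose diphosphate Kd lies well below the enzyme concentration after mixing. Brightness, Km and triphosphate affinity cannot identify it.

1. Mix each labeled diphosphate with the helicase-DNA complex and fit kobs = kon[diphosphate] + koff. Confirm the imprecise intercept with an unlabeled ADP chase, then calculate Kd = koff/kon.
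2. Calculate retention. At 10 µM enzyme, a Kd of 1 µM gives 91%, whereas 40 µM gives 20%.
3. Take the best-retained analog whose triphosphate is hydrolyzed and binds several times faster than the following step. Use saturating DNA and as much enzyme as practical, at least four to five times the nucleotide.
4. Mix its diphosphate with enzyme under identical conditions. Matching endpoints support the same final complex.
5. Time cleavage by quench-flow and phosphate release with a biosensor. If both follow the slow phase, either cleavage or something earlier could be limiting.
6. Establish the order with identically labeled ATPγS, verifying negligible hydrolysis during the trace. A surviving phase supports rearrangement before cleavage. Check that its rate plateaus with enzyme concentration and that it persists with a single-isomer label.

The rates belong to that analog. If no diphosphate binds tightly enough, include release in the model and leave the rearrangement open.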